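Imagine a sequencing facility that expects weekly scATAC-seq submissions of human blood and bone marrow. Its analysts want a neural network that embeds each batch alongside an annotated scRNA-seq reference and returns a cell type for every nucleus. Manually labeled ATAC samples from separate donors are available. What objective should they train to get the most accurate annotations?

The obvious objective is integration loss + λ × linear-classifier cross-entropy on RNA labels, but the added term never scores an ATAC prediction. Separate assays produce the two datasets, and only one arrives labeled. Reducing that term therefore guarantees nothing about transfer.

Clear gains are indeed uncommon, GLUE loses accuracy, and about half of methods grow more confidently wrong on ATAC-only types. Hence λ must be judged on the held-out ATAC donors. Supervise scDML, which improves considerably. Elsewhere, set λ = 0 and classify by 30 nearest RNA neighbors until a positive λ wins beyond seed variation without overconfidence.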